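A separation reports position, and different things can occupy the same position.

When plasma is sorted by size, a fatty-acid-linked oligonucleotide drug travels in an albumin-sized peak, so albumin seems to be its carrier. Yet the peak can persist without albumin, possibly because scarcer proteins of similar size also bind the drug.

Likewise, self-cutting DNA is selected by collecting a fast band from a gel. Leftover salt lets some uncut strands fold tightly enough to join that band, inflating apparent activity. In both cases, the expected occupant gets all the credit.

Consider a worked case.

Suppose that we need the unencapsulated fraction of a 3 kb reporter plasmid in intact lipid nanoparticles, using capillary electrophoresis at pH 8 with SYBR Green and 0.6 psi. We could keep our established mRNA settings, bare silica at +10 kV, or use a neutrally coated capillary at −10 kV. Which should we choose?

Either way, position alone will identify two stained species, so any coincidence will merge them. Migration time corresponds to column or gel position, and the particles to the unsuspected protein or folded strand. Counting a shared peak as free DNA overstates leakage, while calling it particles overstates encapsulation. Unlike the folded strands, the particles cannot be melted away, because that would release their cargo.

Choose the second method. At +10 kV, plasmid overlaps the particles even though mRNA does not. Coat for one minute to suppress electroosmotic flow, then apply −10 kV with 0.6 psi forward pressure. With 30 cm to the detector, expect free DNA at 2–3 minutes and particles at 4–7.5. Confirm the early peak by spiking with plasmid.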